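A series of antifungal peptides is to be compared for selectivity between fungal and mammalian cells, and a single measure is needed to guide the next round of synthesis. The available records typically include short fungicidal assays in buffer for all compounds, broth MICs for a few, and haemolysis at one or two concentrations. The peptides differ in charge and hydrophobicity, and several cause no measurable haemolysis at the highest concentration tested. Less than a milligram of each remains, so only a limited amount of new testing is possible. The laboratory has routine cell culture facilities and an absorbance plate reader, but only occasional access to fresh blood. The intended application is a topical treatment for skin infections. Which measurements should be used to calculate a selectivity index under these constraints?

Use the concentration that halves keratinocyte viability (CC50) divided by the broth MIC, both newly measured across the series. Keratinocytes are relevant to skin and avoid the need for fresh blood. The existing records are best kept as supporting evidence, because killing in buffer can misrank peptides that differ in charge and hydrophobicity, and haemolysis at one or two concentrations cannot give a reliable HC50. Salt tolerance can vary widely even between close analogues, so the few existing MICs cannot supply a conversion factor for the rest.

Measure MICs against the main target organism in MOPS-buffered RPMI, using a standard inoculum and one endpoint throughout. For toxicity, expose HaCaT cells for 24 hours and read MTT or WST-8 absorbance, with vehicle and detergent controls. Keep serum low and identical, or omit it if the cells tolerate that, since binding makes hydrophobic peptides look safer.

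Twofold dilutions from 128 µM in 100 µl wells consume about 50 µg per series for a 2 kDa peptide. Duplicate wells on two days for both assays therefore need about 0.4 mg, and half-area plates halve that. Prepare dilutions in low-binding polypropylene.

Where toxicity never reaches 50%, report the index as a lower bound and prioritise those peptides by MIC. Always show both values beside the ratio, and treat twofold differences as ties.

If material is too scarce, measure all MICs and screen toxicity at one high concentration, reserving full curves and a single haemolysis run for the best candidates.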